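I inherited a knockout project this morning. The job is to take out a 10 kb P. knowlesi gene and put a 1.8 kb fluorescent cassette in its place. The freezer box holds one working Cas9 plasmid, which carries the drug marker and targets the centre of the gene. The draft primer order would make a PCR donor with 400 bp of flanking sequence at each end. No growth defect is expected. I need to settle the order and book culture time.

My first instinct is to add a guide, but let me think about who survives. Without canonical end joining, cut parasites mostly use the donor or die. That probably explains why arms 5 kb away still work in this species.

The thing to change is the primer order. At that distance I'd expect perhaps one survivor in seven to be edited with 400 bp arms, and about half with 800 bp. I'll order for 800 bp and keep the plasmid. Fusing one arm at a time with nested primers gives 3.4 kb, comfortably below the practical limit of about 6 kb.

I'll book three weeks for recovery, then count the fluorescent fraction, p. Counting early would pick up unintegrated donor, and a junction band can't give me a proportion. I need ln(0.05)/ln(1 − p) clones for 95% confidence of one positive, which means five at one half. I'll take twelve and check both junctions and loss of the gene.

The evidence is slim and stops at 5 kb, so my own count overrides these guesses.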